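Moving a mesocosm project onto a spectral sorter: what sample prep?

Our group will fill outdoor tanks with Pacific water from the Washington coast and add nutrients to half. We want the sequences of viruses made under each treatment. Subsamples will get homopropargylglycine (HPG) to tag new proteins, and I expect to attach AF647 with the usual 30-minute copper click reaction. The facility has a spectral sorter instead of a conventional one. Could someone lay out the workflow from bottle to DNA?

**Best answer:** Let the click reaction run for six hours. With Pacific coastal water, 30 minutes can leave tagged viruses too faint to tell from noise, so you could miss production in either treatment. The longer reaction gives brighter particles on a lower background, and their DNA still amplifies and sequences. The preparation works on spectral as well as conventional sorters.

1. Incubate each tank's subsample with 10 µM HPG for five days, matching the natural temperature and day length. Keep a companion bottle without HPG.
2. Collect the particles on 100 kDa filters and rinse them with phosphate-buffered saline that has passed through a 0.02 µm filter.
3. Deoxygenate buffers and reagents by bubbling with argon. Add fresh reagents to reach 250 µL, with final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA (a copper-binding ligand), 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide.
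4. Close the tubes and leave them for the full six hours at room temperature, away from light. The companion samples need the same duration, or they will represent the wrong background.
5. Wash out the reaction mixture and stain nucleic acids with SYBR Gold.
6. Display AF647 against side scatter, set the cutoff using the companion sample, and sort above it. Confirm both stains by microscopy. If the viruses are poorly resolved, try 0.2 µm filtration, bearing in mind that it takes out most cells and many giant viruses.
7. Lyse what you collect and copy the DNA by multiple displacement amplification, which provides enough material for sequencing.

Obtaining sequence does not prove that genomes are undamaged, so a project needing intact molecules would have to assess that separately. Your aim is to identify the viruses, so start the reaction early and book the sorter for after the six hours and washes.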